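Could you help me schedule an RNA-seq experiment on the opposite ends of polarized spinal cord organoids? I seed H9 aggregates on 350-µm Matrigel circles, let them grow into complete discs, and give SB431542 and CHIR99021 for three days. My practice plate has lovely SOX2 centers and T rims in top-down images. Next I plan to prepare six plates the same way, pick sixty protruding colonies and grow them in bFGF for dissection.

Islands that are full at induction mostly become domes, yet usually still show SOX2 centers and T rims. Your staining therefore cannot promise sixty protrusions. Before booking sequencing, check confocal side views for a localized protrusion above a flat base. For the new plates, feed the morning after seeding and inspect that afternoon. Start 10 µM SB431542 and 3 µM CHIR99021 when most islands are at least about half covered but still show bare matrix. If they are full, reseed with fewer cells. Count protrusions after three days, then schedule dissection.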